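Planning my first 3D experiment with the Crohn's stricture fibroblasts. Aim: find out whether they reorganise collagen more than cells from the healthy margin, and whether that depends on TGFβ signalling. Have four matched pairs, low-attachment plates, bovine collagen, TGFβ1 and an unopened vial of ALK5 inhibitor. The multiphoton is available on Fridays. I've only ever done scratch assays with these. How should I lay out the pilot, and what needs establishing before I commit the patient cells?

Start with a practice run on spare intestinal fibroblasts. Cast 500 µl gels at 2 mg/ml in 24-well plates, neutralising on ice and allowing 60 to 90 minutes at 37°C before floating them. Try 50,000, 100,000 and 200,000 cells in 0.5% serum, aiming for 30% area loss at 48 hours.

Confirm that 2 ng/ml TGFβ1 increases contraction, and find the lowest inhibitor dose (try 0.1 to 10 µM) that blocks both that increase and phospho-SMAD2 without affecting viability. Test each dose without TGFβ1 too, since some ALK5 inhibitors can drive remodelling at high doses despite silent SMAD, mimicking TGFβ independence.

Then run passage-matched pairs together with vehicle, TGFβ1, inhibitor and both, in triplicate with matched DMSO and cell-free blanks. Inhibitor alone tests whether the stricture cells depend on their own signalling.

Cast on Wednesday, photograph daily and collect second harmonic images on Friday. Fixed gels image well too, should your slot move.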